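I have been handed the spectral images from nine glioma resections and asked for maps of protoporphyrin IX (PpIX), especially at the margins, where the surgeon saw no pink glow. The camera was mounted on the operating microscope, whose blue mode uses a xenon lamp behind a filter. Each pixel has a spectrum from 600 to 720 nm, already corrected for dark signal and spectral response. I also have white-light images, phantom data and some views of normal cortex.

My first instinct is to force the background downward, since autofluorescence fades toward the red. But this is a filtered lamp. Some white light gets through and reflects off the tissue, adding a rising component that can outweigh autofluorescence. Neither correction removes it.

So I will fit each pixel as a·PpIX(λ) + photoproducts + b₀ + b₁(λ − 660)/60, keeping fluorophore amplitudes nonnegative and leaving b₀ and b₁ free. Forbidding a positive slope would inflate the residuals and probably shrink the weak margin signals I care about. That bias is inferred, so I will measure it by adding known PpIX signals to blank spectra and refitting both ways.

Next I need a detection rule. Blood absorbs so much signal that one concentration cutoff cannot suit every pixel. I will calculate the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A, then take the 99.99% confidence half-width h for a. Opacity will be max(0, 1 − h/a), or zero when a is zero.

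I will inspect residuals from cortex, blanks and glare, adding curvature only if a pattern remains.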